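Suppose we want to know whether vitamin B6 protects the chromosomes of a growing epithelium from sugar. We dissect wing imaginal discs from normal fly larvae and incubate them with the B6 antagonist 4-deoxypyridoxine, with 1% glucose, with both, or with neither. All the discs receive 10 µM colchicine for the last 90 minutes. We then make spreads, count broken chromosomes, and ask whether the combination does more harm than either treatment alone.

Before counting, find out whether colchicine worked equally well in every dish. When brains lack pyridoxal phosphate because of a pyridoxal kinase mutation, 1% glucose leaves around 40% of their mitotic cells with spindles despite this dose. Equal treatment can thus mean unequal arrest, and possibly fewer metaphases to read.

Whether that extends to discs given an antagonist is unknown. So look for anaphases, stain spare discs from each group for tubulin, and divide the mitotic cells with spindles by all mitotic cells. If the spindles are gone, carry on.

If they survive, try 1.7 mM tyrosine in all four groups throughout the incubation. Dissolve it in warm saline, and cool that before adding serum. In mutant brains it removes about half the resistance with no apparent change in breakage. Verify both points in your discs by running the combined treatment with and without it.

Why not simply supply pyridoxal phosphate? It helps mutant brains arrest too, but it also prevents the breaks we came to count. It belongs in a rescue control.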